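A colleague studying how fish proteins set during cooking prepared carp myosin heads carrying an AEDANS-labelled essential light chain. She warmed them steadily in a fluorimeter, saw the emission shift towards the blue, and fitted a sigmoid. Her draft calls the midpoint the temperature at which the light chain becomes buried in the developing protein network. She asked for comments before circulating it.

The shift does not establish burial. AEDANS can be bluer on a detached light chain than on a bound one, so the chain may instead be leaving as the regulatory domain melts. Evidence from other myosin is limited, so she should compare unheated spectra of her own free and bound labelled chain, then heat the free chain alone. If it is bluer and shows no step, release is the likely reading, which she can check by looking for light chain left soluble after the heavy chain pellets. Identical spectra would require another explanation.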